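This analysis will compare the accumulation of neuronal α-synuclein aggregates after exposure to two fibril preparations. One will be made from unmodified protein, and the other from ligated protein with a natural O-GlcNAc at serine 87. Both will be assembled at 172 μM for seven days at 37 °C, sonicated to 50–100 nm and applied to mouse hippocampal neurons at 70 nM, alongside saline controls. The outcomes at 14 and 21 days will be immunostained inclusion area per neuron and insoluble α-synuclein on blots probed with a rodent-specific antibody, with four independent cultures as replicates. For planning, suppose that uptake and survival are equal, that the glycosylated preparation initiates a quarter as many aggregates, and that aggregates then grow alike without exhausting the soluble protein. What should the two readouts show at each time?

I start with the dose: 70 nM is about 1 μg/mL, or roughly 0.2 nM particles at a few hundred subunits each. That is similar for both preparations, and with equal growth and no exhaustion of soluble protein, accumulated material should scale with the number of aggregates initiated.

Could O-GlcNAcase strip the seeds? It is cytosolic and might act within hours to days on accessible sugar, but residue 87 is likely to be in or beside the packed core. To erase the difference, removal would have to change the seed's fold before templating began, which is unlikely for a stable fibril. Any effect on initiation is also already included in the assumed quarter.

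I also wonder about leftover seeds contributing signal. The rodent-specific antibody excludes the presumably human input on blots, and staining for pSer129 would likewise report mainly recruited neuronal protein.

I therefore expect the glycosylated group to show about 25% of the unmodified group's inclusion area per neuron and insoluble rodent α-synuclein at both 14 and 21 days, after background subtraction and within the blot's linear range. Both signals should rise with time, widening the absolute gap while preserving the ratio, and saline controls should stay near background.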